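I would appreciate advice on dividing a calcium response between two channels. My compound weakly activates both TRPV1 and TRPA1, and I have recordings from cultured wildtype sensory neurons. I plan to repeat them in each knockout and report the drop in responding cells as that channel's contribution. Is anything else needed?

Pilot your compound in each genotype, measuring amplitude alongside counts, and add acute antagonists in wildtype cells. Subtraction can mislead: with SNAP, TRPV1 deletion can virtually eliminate TRPA1 responses that TRPV1 blockade mostly spares, although mustard oil still works. If deletion costs you much more than effective blockade, sensitize knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Recovery that is absent in double knockouts suggests TRPV1 was supporting its partner. Test this without presuming it, since evidence is slim, results vary between laboratories, and lidocaine and hemin show no such collapse.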